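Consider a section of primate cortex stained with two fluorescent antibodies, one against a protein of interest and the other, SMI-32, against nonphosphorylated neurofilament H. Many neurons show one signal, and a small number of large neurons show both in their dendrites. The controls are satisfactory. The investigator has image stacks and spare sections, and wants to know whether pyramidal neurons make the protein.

Double-labeled cells can arise from two sources. Let P be the number of SMI-32-positive pyramidal neurons, and M the number of large multipolar neurons, probably interneurons, that SMI-32 also labels. If fractions p and m express the protein, the double-labeled count is D = pP + mM, and its pyramidal share is pP / D.

When p is zero, that share is zero, however greatly P exceeds M. A small D therefore cannot justify even "putatively pyramidal." Both terms represent real binding, so controls remove neither, and both contain large cells, so size cannot separate them. The procedure follows from needing other ways to distinguish the terms.

1. Inspect all protein-positive neurons. A mainly multipolar population beside negative pyramids suggests that p is near zero.
2. Assign cells by shape, tracing dendrites to somata through the stacks. A pyramidal body with a dominant apical dendrite toward the pia supports P. Several comparable radiating dendrites indicate M. Unconnected processes cannot be assigned.
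3. Replace SMI-32 with neurogranin or CaMKIIα in sections from the same area. An independent principal-cell marker should retain the pyramidal term and lose the other, making this the essential partner to tracing.
4. Hold the target antibody and protocol constant, because reduced sensitivity also erases overlap. After any unavoidable change, confirm that the large cells remain detectable.
5. Probe M directly with GAD67 and subtype markers such as parvalbumin, ideally in SMI-32-labeled cells. Undetectable somatic GAD67 does not exclude an interneuron.

Until then, D counts "large SMI-32-positive neurons of undetermined type." Agreement between steps 2 and 3 yields either "pyramidal" or "multipolar neurons, probably interneurons," while disagreement is unresolved. Only direct labeling earns "GABAergic."

M rests on limited observations and has not been quantified, and p may well exceed zero for your protein, so run the checks each time. The shape rules do not apply in subcortical nuclei.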